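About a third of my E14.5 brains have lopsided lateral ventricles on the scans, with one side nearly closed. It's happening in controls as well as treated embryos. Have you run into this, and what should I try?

With controls affected too, my best bet is ventricular collapse during preparation, a familiar artifact at this age because the walls are thin and the cavities large. First reslice a few scans with both eyes level, since an oblique plane can mimic it. If the asymmetry persists in 3D, work through these in order:

1. Osmotic shrinkage is likeliest if the wall is buckled or has pulled away from the overlying tissue. Use buffered, roughly isotonic stain for the shortest time that penetrates, and make any ethanol steps gradual.
2. Compression is likelier if the head is dented on the closed side. Move embryos with a spoon, keep them submerged, and mount them in low-melting agarose in a roomy tube.
3. Incomplete fixation leaves the brain vulnerable to both. Give heads 24 to 48 hours in fresh 4% paraformaldehyde at 4°C, gently rocking in about 20 volumes.

Sort your existing scans by batch, dissector and mounting side for clues. Then split a control litter between your current and revised protocols, photographing the heads fresh, fixed and stained to catch when it starts. If collapse continues, try hydrogel stabilization (the STABILITY protocol) before staining. Asymmetry already present in fresh, undamaged heads would point to the background strain.

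Meanwhile, score collapse blind to treatment and exclude affected brains from ventricular measurements.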